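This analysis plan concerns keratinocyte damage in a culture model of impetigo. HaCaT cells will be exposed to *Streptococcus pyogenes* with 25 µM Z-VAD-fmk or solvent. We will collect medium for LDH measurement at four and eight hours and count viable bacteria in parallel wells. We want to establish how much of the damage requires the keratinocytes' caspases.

We will first check whether the drug has a bacterial target. Z-VAD-fmk inhibits staphopain A, a *Staphylococcus aureus* cysteine protease that promotes apoptosis-like epithelial death, so protection need not reflect caspase inhibition. *S. pyogenes* also secretes a cysteine protease, SpeB. Cross-inhibition must be tested here, and equal bacterial counts cannot exclude it.

1. We will assay purified active SpeB with a fluorogenic substrate at drug concentrations bracketing 25 µM, including solvent, enzyme-free and E-64 controls. Inhibition would not by itself establish an effect in infected cultures.
2. Existing wild-type, SpeB-deficient and complemented strains will each be tested with drug and solvent, sampling until the mutant causes measurable lysis.
3. After matched uninfected readings are subtracted, protection will be calculated as 1 − (drug LDH / solvent LDH). Protection retained without SpeB indicates another target. Its disappearance could mean either SpeB inhibition or caspases acting downstream.
4. Damage will be attributed to caspases only if their knockout protects and imaging shows activation before membrane failure.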